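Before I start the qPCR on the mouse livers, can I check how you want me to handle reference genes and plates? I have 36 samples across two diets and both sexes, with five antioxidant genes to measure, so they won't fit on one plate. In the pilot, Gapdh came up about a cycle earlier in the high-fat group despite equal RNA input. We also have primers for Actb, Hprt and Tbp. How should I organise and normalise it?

Please drop Gapdh and normalise to the geometric mean of Hprt and Tbp, provided they prove stable. A cycle is roughly twofold, so if that shift is biological, Gapdh would make your targets look halved in the high-fat group.

First, run all four references on the pilot cDNA, covering both diets and sexes. If only Gapdh shifts, diet is the likely cause. If they all shift together, check RNA quantification, integrity and reverse transcription, as fatty livers can give dirtier preps. Include Actb if it holds steady, though it can also respond to diet. Aim for group means within about half a cycle.

For the main run, split the plates by gene so that all 36 samples stay together:

- Reverse transcribe everything in one batch, in randomised order, using 1 µg of DNase-treated RNA each. Dilute the cDNA 1:10 and make enough for repeats.
- Run one gene per 96-well plate in duplicate. That takes 72 wells, leaving room for a five-point pooled cDNA dilution series in duplicate, no-template controls and a few no-RT controls. You'll need seven plates, or eight with Actb.
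- Mix diets and sexes across the plate and reuse that map. Laying the cDNA out in strip tubes for a multichannel pipette saves time and mistakes.
- Look for 90 to 110% efficiency and single melt peaks with SYBR, and repeat duplicates more than 0.5 cycles apart.

The references needn't share a plate with the targets, because each gene's plate effect cancels when you compare groups. If we can use a 384-well machine, three genes fit per plate in triplicate. If you ever split a gene across plates, balance the groups and put three shared calibrator samples on each.

For each mouse, subtract the mean reference Cq from the target Cq. Analyse those ΔCq values by two-way ANOVA for diet, sex and their interaction, then plot fold changes against one control group, showing individual animals.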